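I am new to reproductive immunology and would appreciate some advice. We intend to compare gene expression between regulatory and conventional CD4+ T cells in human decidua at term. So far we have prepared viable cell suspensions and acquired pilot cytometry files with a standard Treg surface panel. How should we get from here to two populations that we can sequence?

Such expression profiles come from cells chosen by surface stand-ins for FOXP3, so your gates shape the answer. Low CD127 is a good stand-in for blood, but it misses some decidual Tregs. Sort those as CD25-high CD26-low instead.

For comparison, take CD25-low/intermediate cells broadly, keeping the gates apart. Include PD-1-high cells, which here are probably effectors rather than another regulatory subset. Otherwise you risk mistaking activation for lineage.

Because results elsewhere are mixed, first check both Treg definitions for purity and recovery against FOXP3 and Helios in fixed aliquots from several donors.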